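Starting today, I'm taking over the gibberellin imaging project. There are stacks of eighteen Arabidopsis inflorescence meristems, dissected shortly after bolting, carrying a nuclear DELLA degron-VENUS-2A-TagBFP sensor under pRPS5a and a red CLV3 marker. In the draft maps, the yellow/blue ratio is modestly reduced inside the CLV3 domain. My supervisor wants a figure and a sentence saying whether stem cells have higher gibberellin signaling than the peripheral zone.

What would these maps look like if nothing were being degraded? They would still have a low spot in the middle, because pRPS5a-driven VENUS-2A-TagBFP produces one here without a degron. Nobody has established why. More sensor plants would only measure the combined effect more precisely, so my priority is measuring the built-in dip in our material.

I need a nondegradable line matching our promoter, fluorophores, linker and localization. A gibberellin-insensitive degron would be closest, but it could be silenced in the meristem. I'll build a degron-free version alongside it and check expression in the generation I actually use.

Then I'll grow and image controls with fresh sensor plants under identical conditions. Staying in the L1, I'll compute R = VENUS/TagBFP per nucleus, center each meristem on CLV3, and rotate it to match primordium positions.

Each control gets divided by its own peripheral median. Averaging those maps gives B(x), and I must keep the bins narrower than the CLV3 domain or I'll smooth the dip away. That baseline goes in the figure next to the sensor.

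The signaling panel will show C − R/B(x), with C fixed at 3 if that exceeds all ratios. The legend should admit that the correction is unvalidated and assumes a shared multiplicative bias.

For the sentence, I'll return to uncorrected R and get one center/periphery value per plant. My statistic is the sensor mean over the control mean, with an interval from bootstrapping plants in both lines. I'll write "higher signaling" only if it sits convincingly below one.

Finally, added gibberellin should lower the sensor ratio and leave the control alone. A FRET sensor would offer independent evidence about concentration, though degradation also depends on receptors. A real central elevation could well coexist with the artifact.

For now, I can tell my supervisor only that the ratio is lower and its meaning is unsettled.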